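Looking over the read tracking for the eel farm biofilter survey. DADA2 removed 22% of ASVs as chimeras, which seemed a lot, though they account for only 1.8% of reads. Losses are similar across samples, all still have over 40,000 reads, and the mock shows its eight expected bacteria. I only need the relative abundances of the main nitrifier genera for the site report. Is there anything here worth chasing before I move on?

No, that looks normal, and you can move on. Chimeras tend to be numerous but individually rare, so they often make up a sizeable share of ASVs and very few reads. The read fraction is what matters, and 1.8% is small. Even losses, good depth and a mock with its expected members all support that.

Go ahead and sum the ASVs by genus, then divide by each sample's total reads after removing chloroplast and mitochondrial sequences. When you pull out the nitrifiers, include anything assigned only to a family such as Nitrosomonadaceae, so it isn't dropped for lacking a genus name.

For the report, describe the numbers as percentages of 16S reads, since they don't measure nitrification rate. If Nitrospira far outnumbers Nitrosomonas, that is common in aquaculture biofilters and isn't in itself a sign of trouble.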